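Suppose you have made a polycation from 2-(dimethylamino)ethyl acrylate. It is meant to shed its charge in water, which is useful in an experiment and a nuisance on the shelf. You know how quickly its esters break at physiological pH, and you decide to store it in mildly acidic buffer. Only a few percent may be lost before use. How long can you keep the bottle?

Measure hydrolysis at the storage pH, sampling closely on day one and daily for at least a week. You cannot extrapolate from hydroxide concentration here. Moving from pH 7.4 to 5 suggests 250-fold protection, yet you get around sevenfold early and twentyfold later.

Plot minus the natural log of the intact fraction. You should see a steep slope, k1, until time t1, then a gentler one, k2. For permitted loss L, your budget B is −ln(1 − L), less existing hydrolysis. If it runs out before t1, allow B/k1. Otherwise allow t1 + (B − k1·t1)/k2. At room temperature, think in days.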